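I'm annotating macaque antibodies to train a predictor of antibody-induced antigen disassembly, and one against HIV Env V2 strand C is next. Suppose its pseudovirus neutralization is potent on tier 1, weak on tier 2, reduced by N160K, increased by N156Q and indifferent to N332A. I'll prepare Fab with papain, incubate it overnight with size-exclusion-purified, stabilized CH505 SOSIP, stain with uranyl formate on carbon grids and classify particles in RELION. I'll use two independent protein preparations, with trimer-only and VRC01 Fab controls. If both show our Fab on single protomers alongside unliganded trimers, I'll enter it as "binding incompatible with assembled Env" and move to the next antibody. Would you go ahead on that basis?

Before treating Fab-bound protomers as a property of the antibody, I want to consider what the preparation does to Env. Residual papain could nick it overnight, although similarly prepared VRC01 Fab should expose that. Acidic uranyl formate and adsorption to carbon can disrupt proteins. The controls cover general damage, but would miss breakage confined to a trimer that this particular Fab had loosened. Size exclusion removes existing protomers, yet more can appear overnight, and the Fab could simply capture them.

The stabilization concerns me more. Besides keeping the trimer together, it holds the apex closed, with V2 strand C packed into a sheet beneath glycans. Potent tier 1 and weak tier 2 neutralization suggest an epitope exposed when the apex opens. Improvement with N156Q fits removal of a glycan that shields or supports that region. The N160K effect could reflect a contact with the residue itself, so it need not imply recognition of a closed apex, and indifference to N332A says little about assembly.

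An antibody like this could ignore closed CH505 SOSIP and bind only stray protomers, whose V2 is free to rearrange. That would give exactly the proposed images in both preparations. VRC01 binds closed trimers, so it cannot show that the necessary open state is available.

Neutralization also argues directly against the label. To block tier 1 entry potently, the antibody very probably engages functional, assembled spikes. It might break them afterwards or remain bound to open, intact trimers, and this experiment cannot distinguish those outcomes. A disassembly predictor could end up learning epitope masking instead.

I think the risk of mislabeling is high, so I would make two changes. I would record the result as "protomer binding observed, no binding detected to stabilized CH505 trimer," leaving disassembly unassigned. Before using it for training, I would follow Fab binding and trimer mass over time in solution, for example by mass photometry, using a less stabilized Env from a sensitive strain with a matched Fab-free control.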